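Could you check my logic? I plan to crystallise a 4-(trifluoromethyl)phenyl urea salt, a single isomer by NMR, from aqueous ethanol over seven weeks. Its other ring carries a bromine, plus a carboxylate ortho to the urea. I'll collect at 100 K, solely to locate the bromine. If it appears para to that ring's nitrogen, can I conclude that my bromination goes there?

You might fear picking a crystal of a minor isomer, but your NMR answers that.

What catches my eye is the long spell in solution, since a compound that keeps reacting while it waits can crystallise as something else. In salts like yours, weeks in wet ethanol can turn CF₃ into COOH, which a disordered fluorine model can disguise. Anyone establishing the full formula would first need to look for a planar carboxyl group and check the liquor by mass spectrometry.

To mislead you, though, the change must touch the feature you're reading. Hydrolysis on one ring won't move a bromine on the other. Nor could you confuse the rings, because a new carboxyl would be para to nitrogen, whereas your original one is ortho.

So grow the crystals as planned and locate the bromine from its strong peak. If it lies para to the nitrogen, assign the bromination to that position, whether or not the distant CF₃ survives.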